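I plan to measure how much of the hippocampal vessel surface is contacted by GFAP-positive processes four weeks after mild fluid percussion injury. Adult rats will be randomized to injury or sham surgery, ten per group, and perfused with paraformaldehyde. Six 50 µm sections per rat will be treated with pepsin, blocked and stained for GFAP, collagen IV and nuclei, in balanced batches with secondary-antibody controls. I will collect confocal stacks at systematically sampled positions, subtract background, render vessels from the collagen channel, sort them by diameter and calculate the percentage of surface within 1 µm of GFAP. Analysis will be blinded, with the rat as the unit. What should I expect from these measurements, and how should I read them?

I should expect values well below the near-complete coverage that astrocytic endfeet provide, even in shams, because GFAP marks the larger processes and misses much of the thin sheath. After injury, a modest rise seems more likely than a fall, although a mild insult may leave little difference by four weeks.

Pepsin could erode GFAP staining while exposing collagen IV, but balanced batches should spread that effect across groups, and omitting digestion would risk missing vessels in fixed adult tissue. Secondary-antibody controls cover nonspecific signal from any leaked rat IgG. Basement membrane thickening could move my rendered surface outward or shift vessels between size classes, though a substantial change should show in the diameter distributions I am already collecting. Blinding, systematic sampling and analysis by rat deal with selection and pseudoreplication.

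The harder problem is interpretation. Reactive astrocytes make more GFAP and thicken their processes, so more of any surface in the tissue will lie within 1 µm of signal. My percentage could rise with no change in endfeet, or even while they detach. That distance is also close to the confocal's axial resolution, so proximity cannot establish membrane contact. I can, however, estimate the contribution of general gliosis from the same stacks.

That helps with the numerator, but does my denominator include every vessel, whatever surrounds it? Any stretch that fails to stain simply drops out. Reasoning raises that possibility but cannot say which stretches are lost. It has been found experimentally in rat sections that heavily GFAP-wrapped segments often stain weakly or not at all for collagen IV, even after pepsin and in uninjured animals. The evidence is thin and qualitative, and restricted antibody access is only a suggested cause. I should therefore expect my mask to underestimate coverage, perhaps unequally between groups.

In pilot rats from both groups, I will add an independent vessel label that demonstrably continues through GFAP-dense stretches, and compare collagen gaps in GFAP-rich and GFAP-poor segments. If the gaps follow GFAP, I will render vessels from that label. Until then, my percentages describe collagen-positive segments only, and gaps do not show basement membrane loss. I will read any rise against a chance baseline made by shifting the GFAP mask sideways.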